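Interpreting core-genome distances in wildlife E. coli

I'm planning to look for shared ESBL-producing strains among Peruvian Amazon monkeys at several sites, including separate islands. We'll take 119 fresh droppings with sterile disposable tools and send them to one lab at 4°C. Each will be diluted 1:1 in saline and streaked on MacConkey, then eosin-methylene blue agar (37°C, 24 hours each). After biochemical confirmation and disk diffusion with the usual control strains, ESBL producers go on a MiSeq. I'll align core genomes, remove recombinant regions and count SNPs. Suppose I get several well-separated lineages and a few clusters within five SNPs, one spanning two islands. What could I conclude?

My first thought is that these distances may not match the yardstick behind a five-SNP threshold. A core shared by distant lineages is smaller than one shared by close relatives, so it hides some differences. But losing roughly a third of the genome would turn five SNPs into about eight, which is still very close. Realigning within each cluster would refine that.

I also wonder about the single laboratory, since contamination wouldn't cancel between sites and could create a cross-island match. However, the tools are disposable, and heavily colonised faeces are plated without enrichment or cephalosporin selection. A trace contaminant would have to be picked from among abundant resident E. coli. That would take gross carryover or a mix-up, which nothing here suggests, though I'd glance at the processing order for that cluster.

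I would conclude that ESBL production occurs in several distinct lineages, and that some strains are shared, including one across two islands. The tight clusters indicate recent common ancestry, although matches within a site could include repeat droppings from one monkey. The cross-island cluster supports recent spread or a common source, such as people, food or water. It doesn't establish direct monkey-to-monkey transmission or its direction.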